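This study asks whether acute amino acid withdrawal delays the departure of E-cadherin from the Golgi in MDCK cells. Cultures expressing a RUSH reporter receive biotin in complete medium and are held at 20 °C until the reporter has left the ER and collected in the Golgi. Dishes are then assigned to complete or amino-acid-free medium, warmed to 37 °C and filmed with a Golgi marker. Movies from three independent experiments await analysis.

Planned analysis. Starvation can confound RUSH timing when it acts on biotin uptake or unhooking, which is why general export claims need another release mechanism and an endogenous cargo. Here, release finishes before the media differ, so it cannot explain a difference between groups. We will use the reporter alone.

We will correct Golgi fluorescence for background and bleaching, normalise it to the start of warming, and estimate each cell's emptying half-time. We will report the starved-to-fed ratio with a confidence interval, treating experiments as replicates. Conclusions will concern Golgi exit of E-cadherin.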